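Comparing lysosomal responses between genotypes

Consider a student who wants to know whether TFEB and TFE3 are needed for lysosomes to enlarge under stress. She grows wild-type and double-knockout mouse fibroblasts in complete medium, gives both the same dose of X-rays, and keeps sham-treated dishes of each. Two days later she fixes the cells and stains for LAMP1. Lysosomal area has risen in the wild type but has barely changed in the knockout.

Compare the lines at equal dose. Fit area = genotype + treatment + genotype × treatment across independent experiments, test the interaction, and confirm with rescue.

Had the stress been a liposome-borne lipid, she would first need to match internal loads, because these knockouts can take up less even when fed. Reports of that deficit are mixed, so measure uptake in your own lines whenever you supply cargo. X-rays, however, reach both genotypes without being endocytosed. Poor uptake cannot have lowered the knockout's dose, and its weaker response supports a role for the factors.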